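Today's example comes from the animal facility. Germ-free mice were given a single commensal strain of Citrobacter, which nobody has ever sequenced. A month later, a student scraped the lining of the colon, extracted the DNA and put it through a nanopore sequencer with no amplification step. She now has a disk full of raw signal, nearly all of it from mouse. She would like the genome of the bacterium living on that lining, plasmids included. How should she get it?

Many of you will say, "Remove the mouse reads and assemble the rest." But what do you know about the rest? You know only that an aligner couldn't place it. Mouse repeats land there, and probably bad reads too, and together they may outnumber the bacterial reads. An assembler can curl a repeat into a neat circle, and you will think you have found a plasmid.

So ask each read for proof of origin. Citrobacter has the Dam enzyme, which leaves 6-methyladenine at its recognition sites, and mice don't. You can read that mark with no bacterial reference. Don't substitute Dcm, since basecalling errors make its cytosine calls less dependable.

First, basecall with the 6-methyladenine model for your flow cell, and hang on to the MM and ML tags. Converting to FASTQ usually loses them. Second, map to the fullest mouse genome you can get, mitochondria and all. Whatever maps is your negative control.

Third, find the Dam sites within each read, roughly one every 256 bases. Above a probability of 0.8, call a site methylated, and below 0.2, call it unmethylated. Divide the methylated count by the total of those two counts.

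Now comes the step that matters most. Plot that fraction for mapped and unmapped reads, and cut in the dip beneath the methylated peak, so that hardly any mouse gets through. Begin with at least three called sites, half or more methylated. Divide the surviving bases by the expected genome size to get depth. Only then may you subsample, and then you assemble.

Is the graph simple? Is the dam gene there? Is each plasmid methylated, and unlike any mouse repeat? If one seems missing, search the discards and run PCR, because small or site-poor plasmids can be filtered out.

This won't work with amplified DNA or Dam-negative bacteria, and it won't separate two Dam-positive species. The evidence is also slim, and newer chemistry and references may narrow the gain. Test it by assembling all the unmapped reads, and a random sample of them as large as your selection.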